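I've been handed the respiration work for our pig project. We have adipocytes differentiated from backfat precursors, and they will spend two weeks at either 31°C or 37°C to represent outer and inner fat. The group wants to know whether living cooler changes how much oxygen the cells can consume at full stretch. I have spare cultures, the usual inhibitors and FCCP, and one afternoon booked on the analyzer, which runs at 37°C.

What catches my eye is that one group would be measured six degrees above the temperature it has adapted to. In mouse white adipocytes, that can conceal a gain in capacity. Basal respiration stays roughly 2.5 times that of controls at either temperature, but the higher FCCP maximum visible at 31°C can disappear at 37°C. If pig cells do likewise, I could mistake added capacity for spent reserve. The evidence is from one laboratory's mouse cultures, so I have to test whether it carries over.

Above all, then, I need another booking, with the instrument at 31°C and both groups on the plate. That gives me four conditions.

I'll grow the cells on cut plate halves in their separate incubators and reunite the halves on the day. Each plate gets about 90 minutes without CO2 at the temperature of its run. I'll try 1 µM FCCP first and titrate for every condition, then finish each run with rotenone and antimycin.

For each well, basal is the initial rate minus the inhibitor-resistant rate, and maximal is the FCCP peak minus that same rate. I won't pool backgrounds, since the cool cells' may be higher at 31°C. Reserve is maximal minus basal. Everything gets divided by DNA content to allow for drifting cell numbers.

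Next I'll compare cultures within each run and test, parameter by parameter, whether culture and assay temperature interact. A basal-to-maximal ratio near one in the warmed cells would be a warning. An advantage in maximum seen only at 31°C would point to masking, and I'd seek support from mitochondrial-to-nuclear DNA ratios, blots for respiratory subunits, and ADP-stimulated rates in isolated mitochondria.

If I get only the warm run and the peaks match, I'll report the rates, explain that warming could hide a difference, and leave capacity and reserve open.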